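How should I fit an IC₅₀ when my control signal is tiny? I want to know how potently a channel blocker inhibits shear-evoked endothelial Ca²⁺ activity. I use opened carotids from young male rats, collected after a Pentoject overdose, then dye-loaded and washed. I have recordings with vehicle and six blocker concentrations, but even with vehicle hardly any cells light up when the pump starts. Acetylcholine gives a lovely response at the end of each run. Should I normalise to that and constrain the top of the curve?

Best answer: Hold off on fitting, because you need a control response before you can measure its inhibition. Yours may have been lost when the rats were killed. Pentoject can almost abolish flow-evoked Ca²⁺ signals in rat carotid endothelium, and the suppression outlasts dissection, loading and washing.

Your acetylcholine check cannot exclude this. Flow appears to make the endothelium release its own acetylcholine, so supplying it yourself would skip that step. Normalising will only rescale a nearly absent signal. Rebuild the assay this way.

1. Kill new animals with rising CO₂ at your approved fill rate. Confirm death by an approved method that leaves the neck intact, such as femoral exsanguination.
2. Log the method and all drugs, including brand, manufacturer, batch and excipients for any pentobarbital.
3. If injection is compulsory, first compare flow responses after your exact product and after CO₂ in a few rats. Repeat this whenever the product changes. Euthatal can preserve the response at the same pentobarbital dose, so the generic name is no guide.
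4. Make fresh physiological saline with 5 mM glucose and 2 mM pyruvate.
5. Apply 2–2.5 dyn/cm² without agonist. Shear is 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and channel width w and fluid gap h above the cells in cm. Nearly all cells should respond, and do so again 20 minutes later.
6. Give 100 nM acetylcholine separately and report the percentage responding to each stimulus. Failure of both suggests damage or poor loading. If only flow fails, verify perfusion and revisit the euthanasia agent.

Once vehicle responses are strong and repeatable, rerun the concentration series and fit that. The evidence for the brand effect is limited to one laboratory's work on young adult male rat carotids, so your new CO₂ controls will also help check this diagnosis.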